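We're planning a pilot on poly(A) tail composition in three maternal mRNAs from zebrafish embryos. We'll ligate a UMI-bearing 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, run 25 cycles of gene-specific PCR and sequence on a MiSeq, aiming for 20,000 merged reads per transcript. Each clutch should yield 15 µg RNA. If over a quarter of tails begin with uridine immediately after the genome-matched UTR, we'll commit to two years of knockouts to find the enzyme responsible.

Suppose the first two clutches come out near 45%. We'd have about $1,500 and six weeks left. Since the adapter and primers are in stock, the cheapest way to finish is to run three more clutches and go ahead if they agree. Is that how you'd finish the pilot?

With 20,000 reads, sampling error at 45% is about 0.35 percentage points, and even 500 independent molecules would give only about two. Two clutches sitting twenty points above our threshold also make biological variation a modest worry. More clutches would mostly test what we already believe, while repeating any error built into the method.

What could supply twenty points? Polymerase substitutions, at a pessimistic one per ten thousand bases per cycle, give only 0.25% over 25 cycles. Ordinary miscalls are also far too rare. Ligation bias acts mainly at the far end of the tail, away from the base we are scoring.

Slippage is harder to dismiss. Maternal UTRs are often U-rich, and if one ends in a run of uridines, a single extra T gained during copying would be scored as a tail beginning with U. Producing 45% from nothing takes a net gain in about 2.4% of copies per cycle, and lifting a true 25% to 45% takes only about 1.2%. That is implausible for mixed sequence, and slippage often favours deletions, but we cannot exclude it for a long U run abutting poly(A). The estimate also omits reverse transcription and cluster generation, and we haven't established what these junctions look like.

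Would the UMIs rescue us? Only if we read each molecule several times, and a microgram of RNA may supply more molecules than we have reads. Even a perfect consensus preserves reverse transcription errors. There is also a route needing no error at all: zebrafish are highly polymorphic, and an allele with one more T than the reference could give nearly 50% in clutch after clutch from the same stock, although hardly for all three genes by coincidence.

So we'll spend the remaining time testing the junction instead of adding clutches. We'll sequence the mothers' genomic DNA across the three cleavage sites, and put synthetic RNAs with those same UTR ends and pure A tails through the whole protocol, marked with an identifying tag and mixed into our spare RNA. At typical prices, short controls should fit the budget and six weeks. We commit to knockouts only if the untemplated U fraction still exceeds a quarter after correcting for those controls. The signal may well be real, but I'm confident that agreement among clutches cannot establish it.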